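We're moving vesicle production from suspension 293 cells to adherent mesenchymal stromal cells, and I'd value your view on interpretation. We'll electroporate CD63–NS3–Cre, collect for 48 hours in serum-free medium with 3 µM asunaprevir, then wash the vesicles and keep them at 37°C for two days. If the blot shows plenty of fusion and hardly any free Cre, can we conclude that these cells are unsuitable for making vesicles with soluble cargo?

You would be judging the cells by a reaction that you prevent while they are present and only permit after they are gone. In any such design, a poor result may reflect a failure to restart in the isolated material, and say little about its source.

The reaction in question is NS3 cleavage. In vesicles from 293 cells, Cre loaded under asunaprevir stays almost completely attached, and as much as 72 hours of warming brings no appreciable release. The cause is unknown, and the evidence covers just one cargo and one producer line, so I can only suspect that your cells will behave likewise. Still, the blot you describe is just what a usable producer gives under this protocol, so you could abandon the stromal cells for nothing.

Test them without asunaprevir. In 293 cells that is the way to produce these vesicles, apparently because cleavage is slow enough to leave time for sorting. Split one electroporation into drug-free and 3 µM cultures, isolate both at 4°C, and compare free Cre per particle straight away. Also blot aliquots after 24 and 72 hours at 37°C. If the pattern carries over, the drug-free vesicles should contain more free Cre from the outset, and neither preparation should gain any with time. Judge the cells on the drug-free batch.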